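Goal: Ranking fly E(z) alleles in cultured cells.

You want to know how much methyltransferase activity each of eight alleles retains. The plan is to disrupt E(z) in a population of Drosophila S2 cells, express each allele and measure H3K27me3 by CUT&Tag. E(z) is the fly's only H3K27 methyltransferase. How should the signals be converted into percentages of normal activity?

Measure two candidate zeros before subtracting anything. In bulk human K562 EZH2 knockouts, empty vector keeps more H3K27me3 CUT&Tag signal than a catalytically dead rescue, so the customary empty-vector subtraction can hide weak activity. Treat this as a risk to check in S2 cells. Having no paralog does not rule it out, since one possible explanation is that dead protein suppresses working enzyme left in the edited population.

1. Build a catalytically dead E(z) rescue. Run it beside empty vector, wild type and your alleles, changing only the insert.
2. Match expression, harvest together and confirm that the proteins assemble normally with their partners.
3. For alleles that pass, use normalized signals to calculate 100 × (allele − dead)/(wild type − dead).
4. Calculate the same value for empty vector, and compare its distance from zero with the variation between replicates.

If the two controls are alike, either can be your baseline. If empty vector sits higher, rank the alleles on the dead-rescue scale and display empty vector with them.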